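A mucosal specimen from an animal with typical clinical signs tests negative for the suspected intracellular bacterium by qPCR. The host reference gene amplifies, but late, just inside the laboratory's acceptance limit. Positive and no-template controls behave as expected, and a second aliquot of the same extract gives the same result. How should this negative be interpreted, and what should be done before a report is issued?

Treat it as a low-confidence negative that does not exclude infection. The late host signal suggests few cells, which matters for an intracellular organism. The controls show that the PCR worked, but repeating the same extract cannot test collection or extraction.

Before reporting:

1. Check for inhibition with a spiked control or a 1:10 dilution. Dilution should delay the host Ct by about 3.3 cycles, and a clearly smaller shift suggests inhibitors, so repurify and retest.
2. Compare host Cts across the batch. If all are late, suspect extraction. If only this one is, poor collection or transport is likelier.
3. Re-extract any remaining specimen into a smaller volume and test in replicate.
4. Ask about recent antibiotics, duration of signs and sampling site, since each can reduce detection.

If the host signal improves and the target remains absent, report it as not detected. Otherwise, I would write: "Target DNA not detected. Low host DNA suggests marginal specimen quality, and infection cannot be excluded. Repeat sampling is recommended." Unresolved inhibition should be reported as inconclusive.

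Request a firmly rolled flocked swab or cytobrush from the affected mucosa, after clearing discharge and ideally before antibiotics. For a cat's conjunctiva, choose a small flocked swab, which tends to recover more host DNA than a cervical brush, probably because it fits better. That advantage is less certain in inflamed eyes, so check the host Ct again. Treatment need not wait if suspicion is strong, and a second negative from a good specimen should prompt testing for other causes.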